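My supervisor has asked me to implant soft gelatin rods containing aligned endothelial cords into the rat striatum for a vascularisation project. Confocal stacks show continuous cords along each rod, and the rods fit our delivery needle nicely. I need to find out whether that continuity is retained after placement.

I should cap the loaded needle with a sterile, close-fitting sleeve, sealed at the bottom with three lengthwise cuts through the seal. Otherwise brain may push inside during insertion and buckle the cords, however carefully I release them. Once the needle is secured on target, I'll pull the sleeve upward to burst it, then back both out while the plunger stays put. This enlarges the wound and is unproven for gelatin, so gel practice comes first, followed by inspecting cords in cleared slabs collected immediately after implantation.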